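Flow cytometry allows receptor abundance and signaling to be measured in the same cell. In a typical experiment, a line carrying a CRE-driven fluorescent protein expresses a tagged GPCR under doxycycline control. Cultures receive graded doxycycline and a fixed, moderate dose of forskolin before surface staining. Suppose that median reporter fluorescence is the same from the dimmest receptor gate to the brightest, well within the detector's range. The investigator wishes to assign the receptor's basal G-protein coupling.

A level plot cannot settle the assignment. Each cell integrates stimulatory and inhibitory inputs to cyclase, and a receptor using both Gs and Gi supplies more of each as its abundance grows. Collecting more events only measures their balance more precisely.

The informative variable is background cyclase activity. Determine the line's forskolin response, then repeat the induction with none, a submaximal dose and a high dose; 0, 5 and 50 µM are reasonable first choices. Divide autofluorescence-corrected medians by those of empty-vector cells given the same drugs. Quiet cyclase favors detection of Gs, whereas strongly driven cyclase favors Gi, so one receptor may yield rising, level and falling plots.

Because support for this reversal is narrow, always separate the pathways as well. A positive slope after pertussis toxin at submaximal forskolin implicates Gs previously opposed by Gi/o. A negative slope emerging after Gαs/olf knockout implicates Gi, though the knockout's forskolin window must be checked. Validate both treatments with receptors of known constitutive coupling, and corroborate by dissociation BRET. A negative assignment requires level plots under every condition and covers only constitutive Gs and Gi signaling.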